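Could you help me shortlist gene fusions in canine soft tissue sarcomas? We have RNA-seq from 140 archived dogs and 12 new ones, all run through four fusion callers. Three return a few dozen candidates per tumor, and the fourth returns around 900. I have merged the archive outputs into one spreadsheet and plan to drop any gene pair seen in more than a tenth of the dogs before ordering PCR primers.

Rebuild the spreadsheet with a column for each caller. Once outputs are merged, your fourth program's false calls can make a real driver look common enough to discard. In old and new tumors alike, first require two callers to report the pair in the same sample. Then divide the archived dogs meeting that rule by 140, and remove pairs above 10%, provided your commonest driver is comfortably rarer. Where only one caller reports a pair frequently, discount its vote and review the others' evidence. This way of counting has had little testing, so check that PCR-confirmed fusions survive it.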